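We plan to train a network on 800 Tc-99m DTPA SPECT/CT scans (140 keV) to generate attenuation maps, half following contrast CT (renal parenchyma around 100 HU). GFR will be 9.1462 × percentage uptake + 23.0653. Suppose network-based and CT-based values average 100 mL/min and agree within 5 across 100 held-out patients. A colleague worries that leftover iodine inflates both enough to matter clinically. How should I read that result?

Your colleague's mechanism is real. Iodine attenuates much more strongly at CT energies than at 140 keV, so converting enhanced CT values into an attenuation map over-corrects the counts. A network trained on those maps could inherit the bias, and agreement between the methods would not reveal it. Its size therefore has to be estimated separately.

Unenhanced kidney is about 30–40 HU, so 100 HU represents an excess of roughly 65 HU. Soft tissue attenuates at about 0.15 per cm at 140 keV, and that excess adds roughly 0.005–0.01 per cm, depending on the conversion. Photons cross around 2–3 cm of enhanced kidney on their way out, giving an over-correction of roughly 1–3%. Enhancement in neighbouring organs might bring this to 4–5%, although some of the added attenuation is real if the iodine is present during SPECT. Dense contrast in the collecting system could cause larger local errors, but it occupies little volume and should lie outside a parenchymal region of interest.

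Your equation dampens the error further. A GFR of 100 corresponds to 8.4% uptake, and only 77 mL/min of the result scales with uptake. A 1–3% error therefore adds about 1–2 mL/min, and 5% adds about 4. Shifting GFR by a clinically meaningful 10 mL/min would take about 13% over-correction, well beyond what this enhancement should produce. With only half the scans affected, the cohort's average bias would be about half the per-patient figure.

I would read the result as good agreement, supporting the network as a substitute for CT-based attenuation correction in patients like these. Iodine probably adds around 1–3 mL/min in contrast-exposed patients and less overall, which is below ordinary GFR test-retest variation of roughly 10%. It is unlikely to matter clinically and gives you no reason to discard the post-contrast scans.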